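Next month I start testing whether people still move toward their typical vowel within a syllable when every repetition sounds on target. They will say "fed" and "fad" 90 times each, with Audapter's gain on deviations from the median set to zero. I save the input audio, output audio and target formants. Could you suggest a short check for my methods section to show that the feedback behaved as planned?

Most people would first plot the target formants, but those sit on the median by construction. The actual sound carries tracking and filtering errors and may keep roughly half the original deviation. Support for that size is narrow, so find yours in a pilot.

Remeasure input and output with an independent tracker at 5–30% and 40–60% of the vowel. For each speaker and window, report mean output distance from the baseline median divided by mean input distance, in cents. Describe the condition as partial attenuation unless heard deviation is negligible from the early window onward.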